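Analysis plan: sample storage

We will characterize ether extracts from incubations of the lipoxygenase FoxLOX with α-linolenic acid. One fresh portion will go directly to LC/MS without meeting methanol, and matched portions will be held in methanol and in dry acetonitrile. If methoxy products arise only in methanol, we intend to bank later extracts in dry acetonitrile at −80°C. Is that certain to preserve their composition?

No. Methanol handling leaves these extracts with a 1:1 pair of 9-methoxy-16-hydroxy trienes, but cold acetonitrile is only a first alternative to try. Absence of the pair would not prove that everything else had survived.

We will keep both held portions at equal temperature and monitor the free acids at m/z 323 in negative mode, after minutes and after several days. Formation solely in methanol will exclude it from storage, and from workup if minutes suffice. We will then analyze promptly, banking in acetonitrile only once a frozen portion matches the fresh profile.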